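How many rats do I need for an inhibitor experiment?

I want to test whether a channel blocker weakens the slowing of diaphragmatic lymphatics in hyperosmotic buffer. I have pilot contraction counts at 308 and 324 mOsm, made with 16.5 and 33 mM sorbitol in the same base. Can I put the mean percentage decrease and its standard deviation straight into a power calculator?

Sorbitol slows rat diaphragm lymphatics even when osmolarity stays constant, by around a fifth at your lower dose and around half at your higher one when it replaces glucose. Your pilot effect therefore probably overstates the osmotic response, and a blocker might act on either component. Expressing it as a percentage will not separate them, so collect a new pilot before calculating animal numbers.

Start by testing your glucose concentrations against roughly 5 mM. High glucose inhibits some lymphatics, including mouse popliteal ones, and you need levels that leave yours unaffected.

If 16.5 mM passes, use it with 16.5 mM mannitol for the control and 33 mM for the challenge. Verify that this control behaves like non-suppressive glucose-only solution at matching osmolarity.

You can trust only about 20 minutes in mannitol, so equilibrate without it, take a 5-minute baseline, and challenge for 15. Slowing should plateau about 10 minutes into the challenge. Base your power calculation on that plateau relative to time-matched controls, its variation between rats, and the smallest blockade worth detecting.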